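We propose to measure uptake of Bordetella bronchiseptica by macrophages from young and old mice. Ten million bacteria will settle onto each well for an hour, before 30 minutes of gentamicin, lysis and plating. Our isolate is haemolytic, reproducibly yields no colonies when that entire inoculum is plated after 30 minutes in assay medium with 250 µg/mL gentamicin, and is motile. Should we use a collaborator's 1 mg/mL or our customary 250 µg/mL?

Counting entry from a whole lysate made me pause, since anything clinging outside can be scored as internal. Loose pigment on purified photosystems passes for built-in pigment in just this way. In your assay, however, the error requires external bacteria that outlive the drug. With this species they can: a 30-minute kill may need 1 mg/mL, ten times the enteric dose, and survivors easily swamp a recovery of 0.01%.

But your customary dose already eliminates the full inoculum, in the right medium and the allotted time. That is the criterion for choosing a dose, and more drug has nothing left to remove. Keep 250 µg/mL and the unspun infection as proposed.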